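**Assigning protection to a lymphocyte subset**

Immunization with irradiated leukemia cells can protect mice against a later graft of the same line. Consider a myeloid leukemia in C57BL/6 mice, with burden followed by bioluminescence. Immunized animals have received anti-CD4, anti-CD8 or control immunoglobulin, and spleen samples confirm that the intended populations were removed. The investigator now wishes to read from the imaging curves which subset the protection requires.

Calling a subset dispensable because burden stayed low could dismiss the very cells that protect. Tumors can carry markers of other lineages, and an antibody that removes immunity while also attacking the leukemia may leave the curve unchanged.

Stain the leukemia with each depleting clone, both from culture and from untreated hosts, ideally before any depletion. Negative cells permit the usual design. For positive cells, knock out the target, verify that growth and vaccine protection remain while the antibody's direct effect disappears, and repeat. Until then, report that subset's role as undetermined.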